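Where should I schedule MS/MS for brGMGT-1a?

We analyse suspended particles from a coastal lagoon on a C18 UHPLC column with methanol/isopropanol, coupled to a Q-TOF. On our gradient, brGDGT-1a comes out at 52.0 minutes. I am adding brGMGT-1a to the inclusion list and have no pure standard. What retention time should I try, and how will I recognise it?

Target m/z 1019.994, making sure you cover 52 to 53 minutes. Your best first guess is a doublet near 52.4 and 52.7 minutes. Isoprenoid GMGTs elute before their unbridged counterparts, but scheduling early by analogy would miss this branched one, which follows brGDGT-1a.

Check the full trace as well, and fragment every candidate. The isomeric brGDGT-1b readily drops a whole alkyl chain, while brGMGT-1a largely does not. Evidence for the timing is limited to one method, so confirm yours by running a known brGMGT-containing extract in both normal and reversed phase.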